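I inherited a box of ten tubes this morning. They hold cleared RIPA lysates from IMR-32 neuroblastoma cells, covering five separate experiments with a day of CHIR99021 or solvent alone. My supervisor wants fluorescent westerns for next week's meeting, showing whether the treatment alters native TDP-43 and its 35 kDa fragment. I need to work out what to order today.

My reflex is Proteintech 10782-2-AP, since it is polyclonal and its immunogen overlaps the fragment. But those facts only make binding plausible. It can miss the trace present in unstressed cells, and I might announce that nothing happened when over half the fragment had gone. I will order Abcam ab57105, which should show both species.

I shouldn't treat that as settled, because the evidence is narrow and reports from other groups are mixed. I'll spend a little solvent-only lysate on duplicate strips, one per antibody. Could I still measure the lower band at a third of its strength? If it is missing, I'll question detection first.

I also need 4–12% gels, PVDF for wet transfer and near-infrared anti-mouse secondary. The primary goes on at 1:1,000, overnight at 4°C.

I'll scan gently for 43 kDa and harder for 35 kDa, watching for saturation and bleed. With local background removed, I'll divide both bands by the loading control, and the fragment by full-length, scaling everything to solvent. My slide can describe soluble fragment levels, but cannot claim altered cleavage.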